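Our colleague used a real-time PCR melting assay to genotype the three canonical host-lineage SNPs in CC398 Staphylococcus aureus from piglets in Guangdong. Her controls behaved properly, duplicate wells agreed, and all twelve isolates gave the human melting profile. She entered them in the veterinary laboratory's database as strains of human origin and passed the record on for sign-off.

These piglets are from China, where a separate animal-adapted CC398 clade, including pig MRSA, shares the human alleles. On any instrument, that profile excludes only the classic livestock lineage. She should mark the origin unresolved, sequence the isolates and build a recombination-masked core-genome tree with international references and Chinese human and animal genomes, including methicillin-susceptible ones. Supported grouping with the Chinese animal clade, together with missing immune evasion genes (scn, chp, sak), indicates regional livestock ancestry. Finding tet(L) strengthens that call, while a negative tet(M) PCR cannot rule it out.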